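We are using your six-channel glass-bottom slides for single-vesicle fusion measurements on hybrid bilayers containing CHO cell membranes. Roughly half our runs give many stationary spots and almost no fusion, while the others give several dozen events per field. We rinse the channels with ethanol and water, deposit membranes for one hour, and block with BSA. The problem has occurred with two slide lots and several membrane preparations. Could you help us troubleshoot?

The most likely cause is incomplete bilayer formation. Ethanol and water do not reliably leave glass hydrophilic, and vesicles stick to the resulting gaps without fusing. We suggest the following, in order:

1. Clean the channels with 2% Hellmanex for 30 minutes, flush thoroughly with water, and use immediately. Air plasma on dry slides is an alternative. Try either on one slide first to check the seals.
2. If membranes remain patchy, reduce the CHO material two to fivefold and bath sonicate it with the synthetic liposomes for 10 minutes to help rupture.
3. Keep air out after deposition, since a passing bubble strips the bilayer. Use degassed, room temperature buffer and never empty the reservoirs.
4. Check bilayers before blocking, because BSA coats defects without repairing them. Use fatty acid free BSA at about 1 mg/mL.

To separate these causes, run synthetic lipid alone, your usual mixture and a diluted mixture in duplicate, on one rinsed and one cleaned slide. Include a fluorescent lipid and bleach a spot, looking for roughly 70% recovery or better. Improvement with cleaning implicates the surface, failure only with CHO material implicates the mixture, and dark streaks suggest bubbles.

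If fluid, uniform bilayers still give no fusion, test a known active vesicle batch and check that any trigger solution fully exchanges through the channel.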